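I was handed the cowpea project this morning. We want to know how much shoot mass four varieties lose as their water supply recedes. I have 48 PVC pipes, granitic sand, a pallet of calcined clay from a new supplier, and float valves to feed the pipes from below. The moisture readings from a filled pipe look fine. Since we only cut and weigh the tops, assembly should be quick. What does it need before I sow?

I must sleeve every pipe with polyethylene, borders included, leaving the bottom open for wicking. Skipping the root harvest is no excuse, because bare PVC can leave soybean stunted and shallow-rooted in this setup, and stunted controls would distort my drought losses. That evidence covers one soybean system and the cause is unknown, so I would omit sleeves only after comparing cowpea shoot mass and rooting depth in replicated lined and bare pipes.

I will also grow cowpea to maturity in the new mix first. Clay that wicks well can still kill plants.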